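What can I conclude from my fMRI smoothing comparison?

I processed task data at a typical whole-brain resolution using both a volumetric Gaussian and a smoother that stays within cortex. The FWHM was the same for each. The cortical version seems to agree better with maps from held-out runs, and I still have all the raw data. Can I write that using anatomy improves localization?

Best answer: Fixing FWHM is the standard comparison, but it leaves the amount of averaging unequal. A smoother confined to cortex reaches fewer voxels, particularly when voxel size approaches cortical thickness. Any score that punishes blurring may reward it for doing less.

To separate the explanations, feed repeated unit-variance white noise images through both pipelines, using each subject's real geometry and any resampling. The reciprocal of a voxel's output variance is its effective number of averaged voxels, N. Find the narrower Gaussian that gives the same median N in gray matter as your cortical smoother. Real noise is spatially correlated, so also check that residual variances are similar in your data.

Now score that Gaussian and completely unsmoothed data against your held-out runs. Repeat over several widths and plot the scores against N. Anatomy earns credit if it wins at equal N. If both smoothers lose to no smoothing, yours merely did less harm.

Until then, write "better agreement at equal FWHM, possibly reflecting weaker effective smoothing."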